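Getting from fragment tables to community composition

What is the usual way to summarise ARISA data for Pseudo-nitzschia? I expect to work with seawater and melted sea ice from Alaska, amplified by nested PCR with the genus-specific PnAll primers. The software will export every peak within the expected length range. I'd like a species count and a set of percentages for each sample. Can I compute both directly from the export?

Best answer: Give the peaks identities first. On these materials the assay also picks up another diatom, Fragilariopsis oceanica, as a common peak at 190 bp. Including it adds a false species and lowers every true percentage. If it makes up a quarter of the signal, each loses a quarter of its value.

Raw lengths can read about 4 bp short, so calibrate with sequenced products, keep single-base resolution, and sequence the frequent peaks. Use 142 for P. pungens, 147 for P. obtusa, 150 and 151 together for P. seriata, 168 for P. delicatissima, 178 for P. arctica and 180 for P. granii. Length alone won't exclude P. australis at 150. Apart from 190, other sizes stay unassigned, since they could lie inside or outside the genus.

I would first try counting only confirmed species, with percentage = 100 × species signal / total confirmed Pseudo-nitzschia signal. Check against an all-peak calculation to see whether values or environmental trends shift. State that your summary covers confirmed species, and add separate rows for F. oceanica and unassigned peaks as percentages of all signal.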